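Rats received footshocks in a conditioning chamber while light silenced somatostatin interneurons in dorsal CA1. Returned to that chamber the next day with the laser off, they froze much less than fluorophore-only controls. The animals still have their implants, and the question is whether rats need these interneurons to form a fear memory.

Freezing requires both storage and retrieval, so low freezing could reflect either failing. Silencing these interneurons disinhibits some principal cells, probably favoring their recruitment into the memory. Chamber cues may reactivate those cells poorly, whereas renewed silencing may succeed. It follows that you must restore the silencing before inferring failed formation.

Retrieval may also depend on place. Somatostatin silencing can evoke freezing somewhere new, but other manipulations may need the original surroundings. Therefore, test both a novel chamber and the training chamber, counterbalancing their order.

To separate baseline, evoked freezing and recovery, record two minutes OFF, three ON and two OFF, without shocks, using the training fibers, wavelength and power. Subtracting baseline gives, for each rat and chamber:

Δ = percent freezing during ON − percent freezing during the first OFF.

Light or silencing alone might cause freezing, so compare Δ with identically treated fluorophore controls and opsin rats shocked without light. A reversible, pairing-dependent rise in either chamber reveals stored fear.

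This reasoning rests on mice, and laboratories report mixed results, so check it in your rats.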